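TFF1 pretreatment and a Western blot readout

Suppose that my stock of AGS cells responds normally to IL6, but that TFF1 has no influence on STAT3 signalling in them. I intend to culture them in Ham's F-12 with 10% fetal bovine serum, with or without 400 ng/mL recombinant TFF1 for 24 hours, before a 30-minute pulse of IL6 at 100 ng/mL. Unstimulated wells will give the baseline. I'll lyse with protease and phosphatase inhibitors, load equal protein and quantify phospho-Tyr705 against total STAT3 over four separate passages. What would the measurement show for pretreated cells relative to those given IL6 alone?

IL6 binds its receptor and signals through gp130 and the associated JAK kinases, which phosphorylate STAT3 on Tyr705 within minutes. A dose of 100 ng/mL is a strong stimulus, and 30 minutes is near the peak of the response. Cells given IL6 alone should therefore show a much stronger phospho-STAT3 band than unstimulated cells, with little change in total STAT3. If TFF1 has no influence on this pathway, 24 hours of exposure will leave that response intact.

Could something else in the recombinant preparation lower the signal anyway? It would have to be active at a very small dose. From a typical stock of 0.1 to 1 mg/mL, reaching 400 ng/mL means a dilution of roughly 250- to 2,500-fold, so ordinary buffer salts become negligible. The added protein is also only about one ten-thousandth of the several milligrams per millilitre supplied by the serum. Trace endotoxin is the usual suspect in recombinant proteins, but a normal cell-culture-grade preparation would contribute well under a nanogram per millilitre, and AGS cells respond weakly to it. Nothing here suggests a contaminant capable of blunting such a strong IL6 pulse, so there is no reason to predict a drop.

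The serum is common to all wells, the inhibitors preserve phosphorylation during lysis, and normalising to total STAT3 corrects for small loading differences. Individual blots will scatter somewhat, but across four passages the differences should have no consistent direction.

The pretreated cells should therefore show essentially the same phospho-Tyr705 to total STAT3 ratio as cells given IL6 alone. With IL6 alone set to 1, the TFF1 plus IL6 group will be about 1 within experimental error, and both will be well above the unstimulated baseline.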